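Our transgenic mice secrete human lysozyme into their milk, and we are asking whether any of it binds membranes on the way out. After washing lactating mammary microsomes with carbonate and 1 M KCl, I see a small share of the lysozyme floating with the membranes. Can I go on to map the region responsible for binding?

There may be no binding to map. In casein-packed organelles, carbonate leaves soluble contents behind despite high salt, and that residue can float. Open fresh microsomes and disperse their casein micelles using 0.1% saponin in 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT and 0.3% Tween 20. Allow 30 minutes at 4°C, then pellet, wash and refloat. Support comes from qualitative rat blots, so validate this for your mice and cargo. Start mapping only if lysozyme still floats with calnexin once essentially all soluble protein disulfide isomerase has been released.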